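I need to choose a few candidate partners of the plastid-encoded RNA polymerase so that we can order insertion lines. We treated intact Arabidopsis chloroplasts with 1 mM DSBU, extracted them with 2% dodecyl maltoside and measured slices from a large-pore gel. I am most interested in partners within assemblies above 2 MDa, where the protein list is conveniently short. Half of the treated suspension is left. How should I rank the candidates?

Re-extract before ranking, since that short list probably reflects poor recovery. After DSBU, dodecyl maltoside brings out few very large assemblies, and digitonin also extracts poorly.

Bring the remaining suspension to 1% SDS for 20 minutes at room temperature, letting the cross-links retain the partners. Clear it and repeat the gel without Coomassie, using 0.1% SDS cathode buffer. Prioritize proteins that both comigrate with polymerase subunits and cross-link to them. Native structure is unproven under these conditions, so treat masses as apparent and check that the peak requires DSBU.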